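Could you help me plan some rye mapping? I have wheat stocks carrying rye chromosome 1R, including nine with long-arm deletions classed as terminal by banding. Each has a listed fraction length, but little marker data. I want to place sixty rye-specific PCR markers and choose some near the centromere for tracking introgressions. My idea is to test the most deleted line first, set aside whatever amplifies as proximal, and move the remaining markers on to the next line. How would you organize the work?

Keep every marker in the test for all nine lines. Setting one aside at its first positive assumes that the line lacks everything beyond its break. That assumption fails in Chinese Spring wheat line 4AL-13, which retains sequence from near the tip, likely on a reattached fragment too small to see by banding. Listed fraction lengths also misorder several breaks on that arm. How often this happens in rye isn't established, but your stocks lack the dense genotyping that would justify trusting one alone.

1. Run the lines side by side. Include the stock with intact 1R, the wheat background without it, and controls carrying the individual rye arms.

2. Make a presence and absence table. Start with the listed order, then rearrange the lines to fit the markers. With true terminal deletions, anything retained by a more deleted line is retained by every less deleted one.

3. Call a marker proximal to a break only when that line and all lines broken farther out have it. This is the step that most protects your choice of markers.

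4. Look for a line retaining markers that less deleted lines lack. If no reordering removes the conflict, suspect a retained fragment. Put those markers in their own bin, positioned from the other lines.

5. Recheck any existing single-line call in that line and an independent one broken clearly more distally, with the same controls. Repeatable presence in only the first makes the call unsafe, whether the cause is rearrangement or wrong order. Repeating the first line alone cannot help, because it may really contain the sequence.

6. Compare your placements with a rye genetic map, since the panel alone will not fully locate a fragment. Allow for disagreement among maps near the tip.

Then choose your tracking markers from those present in all nine lines and consistent with the map.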